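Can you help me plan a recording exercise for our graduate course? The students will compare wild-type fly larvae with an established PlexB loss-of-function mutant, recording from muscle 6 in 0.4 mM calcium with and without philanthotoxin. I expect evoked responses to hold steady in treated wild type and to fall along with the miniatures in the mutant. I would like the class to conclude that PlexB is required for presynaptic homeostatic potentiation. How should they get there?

Have them compare treated with untreated muscles within each genotype, because the change in quantal content is what measures potentiation. They should incubate half the preparations in 15 μM philanthotoxin for 10 minutes, record all of them in the same saline by the same technique, and divide each muscle's mean evoked amplitude by its mean miniature amplitude. Where miniatures drop by half, expect roughly twice the quantal content in wild type and no compensating rise in the mutant.

The word "required" would be premature if the class were examining a new mutation. Some larvae, such as those lacking Pi3K68D, look completely blocked in low calcium although they induce potentiation and can express it fully at 1.5 mM. New hits need testing at that level, with magnesium and technique matched.

Your stock is an established PlexB mutant, and its block is already known to persist in elevated calcium. The low-calcium reading is therefore the correct one. Keep the exercise at 0.4 mM and let the students draw the conclusion you planned.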